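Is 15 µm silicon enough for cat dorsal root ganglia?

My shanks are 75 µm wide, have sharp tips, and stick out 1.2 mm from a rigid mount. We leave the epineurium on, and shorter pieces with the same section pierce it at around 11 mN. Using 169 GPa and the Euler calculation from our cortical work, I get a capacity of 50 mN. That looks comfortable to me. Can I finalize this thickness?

That 50 mN could overstate your capacity eightfold. It assumes the tissue pins the tip (K = 0.7), but sharp tips still slide on a ganglion's curved surface, and the ganglion itself can move. Use fixed-free conditions, K = 2, in P = π²Ewt³/[12(KL)²], with your modulus, width, thickness and exposed length. You get about 6 mN, below your puncture force, so expect some insertions to buckle. Carrying 11 mN takes just over 18 µm. Remeasure the force at that thickness, solve again, and put your safety margin on top of that answer.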